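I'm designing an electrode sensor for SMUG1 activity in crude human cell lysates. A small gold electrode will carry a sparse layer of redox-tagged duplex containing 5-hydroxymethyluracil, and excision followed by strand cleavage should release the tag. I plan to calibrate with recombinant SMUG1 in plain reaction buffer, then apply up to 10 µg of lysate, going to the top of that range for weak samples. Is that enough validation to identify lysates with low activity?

You also need to establish that lysate lets the enzyme work at your surface. HepG2 nuclear extract is rich in uracil DNA glycosylase, yet barely cleaves immobilized substrate unless competitor DNA is present. It blocks the reaction, increasingly so at high loads, while purified enzyme calibrates perfectly well. If that comes from proteins crowding onto scarce DNA, your electrode could be vulnerable too, but SMUG1 on gold needs its own test.

1. Prepare lysate at 0.2, 0.5, 2, 5 and 10 µg per reaction.
2. Make each load with and without 1 µg/ml herring sperm DNA, mixed in before the sample touches the sensor. That dose comes from coated wells, so treat it as your starting concentration.
3. Run recombinant SMUG1 and lesion-free duplex controls under both conditions, using fresh electrodes from one batch.
4. Subtract the matching lesion-free response and plot the remainder against load.

The paired comparison matters most, since dilution alone can leave an active sample undetectable. If competitor increases lesion-dependent tag release and leaves your calibration unchanged, build it into the buffer for both lysates and standards, and operate where the response scales with lysate.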